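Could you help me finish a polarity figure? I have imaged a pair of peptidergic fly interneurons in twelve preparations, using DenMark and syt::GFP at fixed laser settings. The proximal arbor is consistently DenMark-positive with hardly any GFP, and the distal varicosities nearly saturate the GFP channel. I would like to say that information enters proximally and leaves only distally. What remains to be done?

Test the proximal arbor for output first. Here syt::GFP may chiefly mark dense-core peptide vesicles, so saturated varicosities do not prove it would reveal clear-vesicle synapses. Add nsyb::GFP preparations and compare both reporters with peptide immunostaining. Proximal nsyb::GFP puncta without peptide suggest a branch that both receives and transmits, whereas DenMark alone supports your interpretation. Since these reporter preferences rest on limited evidence, confirm by serial immunogold electron microscopy, seeking clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Meanwhile, describe proximal synaptic output as unresolved.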